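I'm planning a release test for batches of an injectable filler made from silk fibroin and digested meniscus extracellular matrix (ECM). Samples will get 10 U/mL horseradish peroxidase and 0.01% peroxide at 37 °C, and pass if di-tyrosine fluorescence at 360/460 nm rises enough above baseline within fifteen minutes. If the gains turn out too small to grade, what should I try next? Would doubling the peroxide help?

Best answer: First ask what else lights up at those settings, and whether your reagents affect it. An instrument totals every emitter, so a shrinking contribution can conceal a growing one. Overlap also troubles plant imaging, where chloroplasts produce a green outline that is easily taken for a fluorescent tag until someone examines untagged cells.

Your unlabelled emitter is the ECM. Its fluorescence is known to sink for about ten minutes with peroxidase and peroxide, perhaps because of oxidative damage. That covers most of your test window, so you could reject good filler. Doubling the peroxide would deepen the sink, and neither your baseline nor a well without peroxide would account for it.

Keep the dose and lengthen the run. For every batch, include silk alone and ECM alone at their filler concentrations, with both reagents. Read around the peroxide addition and then every five minutes or sooner. Find where that batch's averaged ECM trace bottoms out, count ECM's gain from there, and log the drop. Count the silk and filler gains from the start. Judge the filler alongside the summed components, and don't just subtract ECM to get "silk crosslinking", because the ingredients may interact.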